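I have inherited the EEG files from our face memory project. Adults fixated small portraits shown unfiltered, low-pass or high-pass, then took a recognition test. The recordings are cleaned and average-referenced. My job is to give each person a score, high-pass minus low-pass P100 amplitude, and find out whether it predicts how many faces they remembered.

My subtraction needs two real positive peaks. High-pass faces can turn O1, Oz and O2 negative around 100 ms, so scores from there could mix opposite deflections. I'll measure everything at PO7 and PO8. Reports are mixed, so first I'll check polarity at all five sites, condition by condition, since collapsing could conceal a reversal.

I can't assume the high-pass P100 is earlier, later, smaller or larger, because labs disagree. One window must contain all three peaks. I'll try 60 to 140 ms and go later if necessary, before computing any scores.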